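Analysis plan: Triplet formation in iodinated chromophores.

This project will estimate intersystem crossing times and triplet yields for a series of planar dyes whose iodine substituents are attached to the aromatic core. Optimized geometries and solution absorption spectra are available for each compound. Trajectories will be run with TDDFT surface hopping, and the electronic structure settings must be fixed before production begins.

Functionals are conventionally judged on bright singlets and adjacent triplets, but here that would test only ππ* states with almost no mutual spin–orbit coupling (SOC). The large couplings lead to high iodine nπ* charge-transfer states. B3LYP can pass the conventional test with these states over 1 eV too low, inflating a mixing that scales approximately as (SOC/gap)².

Our reference will therefore be ADC(2), with at least ten states of each spin and as many more as are needed to capture every iodine's nπ* states and the lowest πσ* and nσ* states. Candidates will include hybrids near 50% exact exchange, and all calculations will share one triple-zeta basis and pseudopotential. States will be assigned from their orbitals, and their energies and SOCs recorded.

Severe underestimation of nπ* or σ* energies will disqualify a functional, whereas an S1 about 0.4 eV too high will not. The remaining candidate with the best ordering and energies will drive trajectories that include the strongly coupled upper states.

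Because the functional's influence on crossing times is unmeasured, we will repeat one dye with a second acceptable choice.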